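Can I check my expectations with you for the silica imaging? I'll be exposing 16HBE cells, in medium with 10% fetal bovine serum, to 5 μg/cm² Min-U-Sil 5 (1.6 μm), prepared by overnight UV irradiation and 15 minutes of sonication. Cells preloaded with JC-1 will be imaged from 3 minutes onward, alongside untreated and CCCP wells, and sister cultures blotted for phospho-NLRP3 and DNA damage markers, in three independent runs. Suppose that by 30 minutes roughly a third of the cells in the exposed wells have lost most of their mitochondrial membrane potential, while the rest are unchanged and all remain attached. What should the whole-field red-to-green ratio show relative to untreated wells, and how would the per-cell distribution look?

I'll start with what gets averaged. The whole-field ratio is total red divided by total green. Depolarised cells lose red aggregates while keeping, and often increasing, their green monomer signal. Since they all stay attached, they remain in both sums.

What else differs from the untreated wells? I wonder about endotoxin, which UV does not reliably destroy and which would arrive only with the particles. But this is a small mass of mineral, and trace endotoxin is unlikely to collapse mitochondrial potential within 30 minutes in bronchial epithelial cells, which generally respond weakly to it. It bears more on attributing the phospho-NLRP3 signal, where an endotoxin assay or baked particles would settle it, and it doesn't change the ratio expected from the depolarisation you describe.

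I also wonder whether the optical background cancels. Bleaching and dye leakage should be similar in time-matched wells, whereas scattering by quartz occurs only in the exposed ones. Still, I estimate roughly a million particles per square centimetre, covering about 2% of the surface. That is far too little to mask a large red loss in a third of the cells. It also means only a few particles per cell, so an uneven response is plausible.

For rough numbers, if responders lose 80–90% of their red, the field retains a little over 70%. With unchanged green, the ratio is about 0.7 of control. If green doubles in those cells, total green rises by a third and the ratio is about 0.55.

So I expect a clear but partial fall, to roughly 0.55–0.75 of untreated, remaining well above CCCP. The per-cell distribution should be bimodal, most clearly on a log scale, with about two thirds overlapping the untreated cells and one third shifted towards the CCCP values. That distribution distinguishes your scenario from a modest depolarisation of every cell.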